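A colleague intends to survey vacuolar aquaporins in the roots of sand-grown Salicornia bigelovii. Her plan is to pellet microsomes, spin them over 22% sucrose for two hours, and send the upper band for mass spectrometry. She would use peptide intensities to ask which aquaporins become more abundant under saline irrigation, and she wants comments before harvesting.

One aliquot should be tested before she commits the harvest. Shoot tonoplast from this species bands near 26–31% sucrose overnight, beyond her cut, but that behavior is unestablished for roots or short spins. She should run her planned step, then compare V-ATPase and contaminant markers across matching proportions of the top band, lower layer and pellet. A reasonably clean top band holding most of the V-ATPase means she can proceed unchanged. Any other outcome means switching to an overnight, continuous 20–45% sucrose gradient and submitting the pooled fractions where V-ATPase peaks.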